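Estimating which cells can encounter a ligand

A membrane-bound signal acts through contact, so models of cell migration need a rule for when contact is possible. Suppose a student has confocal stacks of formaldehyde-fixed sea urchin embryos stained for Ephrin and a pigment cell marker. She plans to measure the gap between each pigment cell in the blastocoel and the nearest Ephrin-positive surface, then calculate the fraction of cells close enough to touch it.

That fraction depends on which surfaces survive fixation. Ephrin signal lies mainly on basal cytonemes up to 15 µm long. Routine formaldehyde and methanol erase these projections but leave well-stained ectoderm, so cells within reach appear isolated.

The student should fix fresh, drained embryos for 20 minutes in 4% formaldehyde made up in the cytoskeletal buffer PEM. A starting composition is 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. After verifying projections with phalloidin and checking her marker still works, she can measure gaps from the labeled cytonemes. Contact alone does not prove signaling.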